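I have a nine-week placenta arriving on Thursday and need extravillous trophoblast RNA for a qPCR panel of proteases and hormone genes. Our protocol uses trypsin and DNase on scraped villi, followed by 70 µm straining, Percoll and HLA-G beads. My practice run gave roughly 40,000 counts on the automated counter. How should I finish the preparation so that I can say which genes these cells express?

Add a size separation between elution and lysis. The beads also recover syncytiotrophoblast fragments, which stain faintly for HLA-G and are rich in hormone transcripts. Lysing everything would credit those transcripts to your cells.

On Thursday, chill the eluate and examine a Hoechst-stained drop under the microscope. Tally a few hundred objects, noting the sizes of the small mononucleated cells and the larger multinucleated fragments. Then spread the suspension in a dish. Since qPCR needs little input, use a micropipette to gather only small cells, and gather fragments separately as a control. Inspect your collection again to confirm that it is clean.

Centrifuge for 5 minutes at 300 × g and 4°C, rinse in 1 mL of cold PBS, repeat the spin and lyse the drained pellet promptly.

Run both samples on your panel. The cells should show strong HLA-G and MMP2 with far less CGB than the control. CSH1 cannot indicate purity because extravillous trophoblasts also express it. Typical fragment numbers are poorly established, so repeat the tally with every placenta.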